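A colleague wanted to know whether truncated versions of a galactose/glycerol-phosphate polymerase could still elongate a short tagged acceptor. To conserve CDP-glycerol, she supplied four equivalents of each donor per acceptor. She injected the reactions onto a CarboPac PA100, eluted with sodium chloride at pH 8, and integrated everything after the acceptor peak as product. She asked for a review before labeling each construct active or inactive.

The telling detail is the four equivalents of donor, which allow only about four repeats per acceptor on average. At that length, the earlier shift from each galactose can cancel the later shift from each glycerol-phosphate. Even five complete repeats may barely move the peak, so a construct could exhaust its donors and still score zero. A shallower gradient may not help.

She should mix the quenched samples with an equal volume of 2 M sucrose and run a 25% polyacrylamide gel, first confirming that known short products separate from the acceptor. She needs lanes for unreacted acceptor and for no-enzyme, no-acceptor, wild-type and single-donor controls. She should image the tag if it fluoresces, then stain with Alcian blue and silver. A construct is active if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer bands.

Fresh reactions should start with 5 mM of each donor. The column remains useful for showing one transfer with one donor, or long polymer after overnight incubation with a hundredfold donor excess.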